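Whatever slips into a total gets reported under that total's name. In brain mapping, the mismatch between hand-placed landmarks is reported as the error of the alignment program. The person placing them makes mistakes too, so a good program can look poor, and repeat marking won't expose consistent slips.

In microbiology, dye removed from a broth is reported as bound to bacterial polysaccharide. But the antibiotic gentamicin can itself drag Congo red out of solution, making the bacteria seem more productive. The mechanisms differ, but the accounting mistake is shared.

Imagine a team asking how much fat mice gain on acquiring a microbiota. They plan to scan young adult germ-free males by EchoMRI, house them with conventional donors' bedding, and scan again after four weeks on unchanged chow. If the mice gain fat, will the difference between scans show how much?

Subtraction cancels an unwanted contribution only if it stays constant. Here the stowaway, like the marker's slips or the precipitated dye, is the content of the swollen germ-free caecum, which the scanner variably calls fat. Colonisation shrinks this gut pouch. The baseline will tend to be inflated, so expect an understated gain, or possibly none.

Neither a corrected body weight nor a scan after caecum removal rescues the design, as the latter raises readings in conventional mice. The team should keep littermates germ-free and cull both groups together. Once a colleague has removed the caeca, a blinded dissector should weigh interscapular brown, inguinal and visceral fat as the primary result.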